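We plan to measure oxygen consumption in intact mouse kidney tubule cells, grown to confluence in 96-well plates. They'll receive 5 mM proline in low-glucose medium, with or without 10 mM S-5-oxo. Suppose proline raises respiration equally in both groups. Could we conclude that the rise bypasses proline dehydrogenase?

You would be arguing from a treatment's lack of effect, with no separate evidence that it hit its target. An enzyme that escapes inhibition gives the same trace as one that is bypassed, so you could end up chasing a pathway that doesn't exist.

S-5-oxo makes this plausible. At your dose it inhibits proline-driven respiration in isolated mouse liver mitochondria, but has practically no effect in kidney mitochondria, for reasons still unknown. THFA inhibits both. Your cells may behave likewise, though that needs testing, and their resistance to S-5-oxo would leave proline dehydrogenase entirely possible.

Add wells with 2, 5 and 10 mM THFA, all at 5 mM proline. Also assay the enzyme directly in permeabilized cells, using matched doses of both compounds. If THFA suppresses both enzyme activity and the rise in respiration, credit the enzyme. If it works only after permeabilization, check its uptake before claiming a bypass.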